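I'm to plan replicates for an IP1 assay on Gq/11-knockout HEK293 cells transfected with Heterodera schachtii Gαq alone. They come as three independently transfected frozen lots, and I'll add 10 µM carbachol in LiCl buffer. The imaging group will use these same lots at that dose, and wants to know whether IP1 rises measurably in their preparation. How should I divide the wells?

Pseudoreplication is the obvious worry, but the lots are independent transfections.

I do notice a weak responder facing a stimulus that suits a stronger one. That can hide a capacity, as when filaments chosen for rat paws are too light to make a feeding rat withdraw its chin. Nematode Gαq can likewise stay silent unless given RIC-8A and extra M3 together. Reports conflict, so a claim about the protein's ability would need that checked.

But a hidden capacity misleads only if I'm asking about capacity. The imaging group needs to know what these exact cells do. If they're silent, that is the correct answer, and adding plasmids would describe different cells.

I'll run four stimulated and four unstimulated wells per lot, with the usual standards, and report the mean difference and its interval for this preparation, with n = 3.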